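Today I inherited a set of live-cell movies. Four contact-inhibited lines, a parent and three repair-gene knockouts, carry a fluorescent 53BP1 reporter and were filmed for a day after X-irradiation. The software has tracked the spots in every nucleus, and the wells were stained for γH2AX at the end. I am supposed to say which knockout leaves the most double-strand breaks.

The natural first move is to sort the lines by spots remaining and cite γH2AX as confirmation. But both markers belong to one signaling pathway. A knockout could lose both while its breaks stay open, and I would rank it too kindly however good the tracking is.

I need neutral comets on all four lines, particularly any whose spots vanish. I will find an X-ray dose giving clear, unsaturated tails, then sample immediately and at 24 hours, with sham controls and imaging at that same dose. Apoptotic-looking comets get their own count.

For each of three independent experiments, E(t) is the irradiated minus sham mean tail moment. I will order the lines by E(24), allow ties, and give E(24)/E(0) as the fraction left. If the movies disagree, I will count fragments by premature chromosome condensation.

I do not know that these knockouts mark breaks unequally, which is why I must check. Until then, the movies show foci clearance only.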